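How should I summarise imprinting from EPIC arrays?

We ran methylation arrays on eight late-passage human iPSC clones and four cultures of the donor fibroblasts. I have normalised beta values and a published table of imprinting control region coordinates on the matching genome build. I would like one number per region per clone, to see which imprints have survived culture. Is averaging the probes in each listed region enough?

Best answer: Look at the neighbouring probes first. Published coordinates are approximate, and arrays sample sparsely. If the table splits or shortens a region, nearly all its informative probes can fall outside it.

Compare clones with fibroblasts across the whole array. Then plot every reliable probe within 1–2 kb of each region, including any between entries for the same locus. You are looking for beta values near 0.5 in fibroblasts that collapse in affected clones.

Join two entries when the probes between them behave this way. Where such a run adjoins an edge and repeats across replicates, move that edge to its last probe. Don't pad everything, since unrelated probes dilute the signal.

Freeze the coordinates and average the same probes in every sample, significant or not. Report means and probe counts for both versions, checking that fibroblasts stay near 0.5.

Support for such revisions comes from very few mouse loci, and most entries may need none. Selecting probes in your own clones can exaggerate loss, so verify important changes in other clones or by allele-specific sequencing.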